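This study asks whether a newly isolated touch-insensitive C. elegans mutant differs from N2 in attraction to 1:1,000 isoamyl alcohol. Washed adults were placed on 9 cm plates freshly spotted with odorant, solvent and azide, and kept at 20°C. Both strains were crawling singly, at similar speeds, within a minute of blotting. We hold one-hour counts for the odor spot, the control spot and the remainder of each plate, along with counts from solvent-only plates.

We will analyze the one-hour counts as collected, using the conventional chemotaxis index. For each plate, this is the number at the odor minus the number at the control, divided by the total number of worms. Plates will be the replicates, and we will report the difference between strain means with a 95% confidence interval, accounting for assay day.

Immediate odor presentation becomes unfair when one strain starts late. That happens with mec-4, which clumps for about 15 minutes after washing and therefore meets an older gradient. In that case, all strains must be allowed to separate before the odorant goes on. Our mutant and N2 were both moving individually within a minute, so they had the same access to the fresh gradient. Touch insensitivity alone gives us no reason to repeat the experiment with a waiting period. Their similar speeds also support keeping the usual denominator.

As routine checks, we will confirm that solvent-only plates score near zero and report the proportion reaching either spot. Conclusions will apply to the dilution tested.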